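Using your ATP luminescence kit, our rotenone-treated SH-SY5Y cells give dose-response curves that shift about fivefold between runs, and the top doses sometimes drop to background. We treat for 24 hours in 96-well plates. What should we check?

Check cell density and glucose first, because glycolysis sustains ATP during rotenone treatment until the glucose runs out.

1. Standardise seeding (try 10,000 to 20,000 cells per well), passage range, serum and medium, and refeed at dosing.
2. Rotenone degrades, precipitates and sticks to plastic. Use light-protected, single-use stocks, dilute serially in DMSO, and keep final DMSO at 0.1% throughout.
3. Background readings may reflect real death or lost cells. Inspect wells before lysis and add reagent without aspirating.
4. Equilibrate plates to room temperature for 30 minutes and avoid edge wells.

To separate these, test old and fresh rotenone at two densities on one plate, with an ATP standard curve to check the kit. If variation persists, try a 2 to 4 hour treatment in glucose-free galactose medium, which forces reliance on respiration.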